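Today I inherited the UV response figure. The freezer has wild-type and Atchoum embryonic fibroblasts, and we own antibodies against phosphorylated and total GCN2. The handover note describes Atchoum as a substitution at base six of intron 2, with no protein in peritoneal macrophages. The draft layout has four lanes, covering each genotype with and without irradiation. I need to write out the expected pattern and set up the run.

I should predict total GCN2 in all four lanes, possibly weaker in the mutant. Atchoum fibroblasts make the protein whether or not they are irradiated. The mutation spares every coding exon and both nearly invariant donor bases, so I cannot borrow a blank from macrophages.

For a true negative, I need validated deletion fibroblasts, such as the exon 12 line, which brings me to six lanes. I will give half the dishes 50 mJ/cm² of UV, allow 30 minutes of recovery, and lyse everything directly in denaturing buffer.

I will run all six samples on each of two membranes, one per antibody. A missing phospho signal cannot prove that the protein is gone, and peroxide quenching between probes would leave the first antibody bound, where it might obstruct the second.

A total band shared by wild type and Atchoum but absent from the deletion means residual GCN2. The existing evidence is unquantified, so I will estimate the fraction myself by dividing the mutant's loading-normalized signal by the wild type's. That still won't tell me whether the protein works.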